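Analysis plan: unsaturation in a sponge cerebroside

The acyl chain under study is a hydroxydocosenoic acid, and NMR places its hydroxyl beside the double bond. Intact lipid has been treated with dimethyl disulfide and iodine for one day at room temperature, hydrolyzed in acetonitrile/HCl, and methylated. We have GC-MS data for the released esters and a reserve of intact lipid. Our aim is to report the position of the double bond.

Our primary targets will be allylic mono(methylthio) esters. Although a free allylic alcohol first forms mainly the normal bis(methylthio) adduct, that adduct does not survive this hydrolysis as those of isolated double bonds do. We expect roughly 60% thioethers, with about a tenth each of dienes and tris(methylthio) compounds. Acetylating first would not help, because acetates give mainly the same thioether pair even after four days.

1. We will screen for thioethers at mass 398, then for minor tris products at 492.
2. We will examine successive scans for two overlapping isomers. Subtracting 86 from each diagnostic sulfur-containing ion will give the masses of the groups on either side of the allylic unit.
3. We will hydrogenate reserved lipid over Adams' catalyst before hydrolyzing it, then acetylate and methylate. Alpha-cleavage ions will place the oxygen at one end of that unit, and the double bond will be assigned to the remaining two carbons.

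Support in long natural chains is only qualitative, so we will process a known allylic alcohol alongside.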